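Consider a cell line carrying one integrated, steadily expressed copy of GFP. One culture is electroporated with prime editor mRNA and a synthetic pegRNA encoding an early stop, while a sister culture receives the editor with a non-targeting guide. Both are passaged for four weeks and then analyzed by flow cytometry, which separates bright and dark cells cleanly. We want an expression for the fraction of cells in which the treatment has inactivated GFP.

Let N be the bright fraction in the control. If treatment inactivates a fraction f, the treated bright fraction is P = N(1 − f).

An extra factor would be needed in freshly transfected cells, where a nickase targeting the reporter can depress protein without changing sequence or mRNA abundance. After four weeks, however, the delivered RNA and the editor made from it are gone, so no nickase-only correction is called for.

Rearranging gives the usual answer, f = 1 − P/N. This counts all inactivation, whether by the intended stop or an indel.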